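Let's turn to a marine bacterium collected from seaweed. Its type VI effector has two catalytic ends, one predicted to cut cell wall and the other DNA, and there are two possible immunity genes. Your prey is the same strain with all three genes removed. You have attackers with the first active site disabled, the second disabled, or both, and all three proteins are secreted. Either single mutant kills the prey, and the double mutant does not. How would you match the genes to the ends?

Keep the prey you have, add back each immunity gene, and see which protects against each single mutant. Now, when would that fail you? It fails when a species withstands one of its own working domains without any immunity gene, so that pair never shows up. Then you need a susceptible second species and an attacker with its other effectors removed. But look at our mutants. Each end kills when it is the only active one, so these cells are vulnerable to both, and competition against kin can answer the question.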